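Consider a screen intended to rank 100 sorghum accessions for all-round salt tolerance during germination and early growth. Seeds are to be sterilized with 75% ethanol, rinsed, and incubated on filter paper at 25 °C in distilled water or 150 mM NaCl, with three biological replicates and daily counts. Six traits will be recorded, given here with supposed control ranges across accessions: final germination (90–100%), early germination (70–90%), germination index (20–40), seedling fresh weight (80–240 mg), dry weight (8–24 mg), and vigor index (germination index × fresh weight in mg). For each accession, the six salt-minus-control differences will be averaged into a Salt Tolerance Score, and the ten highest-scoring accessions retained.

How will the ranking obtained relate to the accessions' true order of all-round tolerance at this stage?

Averaging raw differences lets each trait contribute according to its numerical spread. Control vigor index can run from about 1,600 to 9,600, so salt will shift it by hundreds or thousands. Fresh weight will typically shift by tens to a hundred or so, and the other traits by tens at most. The score is therefore essentially the change in vigor index divided by six.

That change also depends on starting size. An accession falling from 8,000 to 5,600 retains 70% of its vigor but loses 2,400. One falling from 2,000 to 600 retains only 30%, yet loses just 1,400 and ranks higher. Replication cannot remove this bias. Each trait should instead be expressed as a salt-to-control ratio, and those ratios standardized across accessions before averaging, remembering that vigor index duplicates two other traits.

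As designed, the ranking will be a poor guide to all-round tolerance. It will closely follow the smallest absolute loss of vigor index, and the top ten will be biased toward small, slow accessions that had little to lose.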